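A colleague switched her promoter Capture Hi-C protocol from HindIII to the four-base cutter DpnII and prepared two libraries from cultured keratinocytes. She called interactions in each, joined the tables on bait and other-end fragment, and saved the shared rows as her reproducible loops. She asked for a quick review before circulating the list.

The join demands identical fragments, yet sparse sampling often shifts a loop's call between good libraries, with DpnII too. She should measure each call's distance to the nearest same-bait call in the other library and choose a tolerance from that distribution, starting at 20 kb. This recovers matches but cannot pinpoint individual enhancers. She should also name her caller, since exact agreement runs from under 10% for ChiCMaxima to about 50% for GOTHiC, without higher necessarily meaning better. Experience varies between labs, so she should check her matches on overlaid bait profiles.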